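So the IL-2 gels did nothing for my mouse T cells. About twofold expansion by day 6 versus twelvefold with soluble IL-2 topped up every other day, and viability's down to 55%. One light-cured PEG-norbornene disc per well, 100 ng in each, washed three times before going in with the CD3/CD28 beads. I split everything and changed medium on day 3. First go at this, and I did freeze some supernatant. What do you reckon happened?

My best bet is that the cells ran out of IL-2. The likely reasons, in order, are:

1. It escaped early. IL-2 is small and can leave PEG gels within hours, so the washes and day 3 change probably removed most of it. Cast aseptically, rinse once briefly, and add thiolated heparin to slow release.
2. Curing damaged or tethered it. Radicals and thiols can attack IL-2, and with only 100 ng that could be most of it, though norbornene gels may be gentler than acrylates. Cure and wash blank discs, then soak them in IL-2 for 24 hours. If you must encapsulate, add it last and use the shortest cure that works, with about 0.05% LAP. Adding 0.1% BSA limits adsorption but may not protect it during curing.
3. The dose was too low. Even 100 ng leaves little margin after losses, and splitting leaves some cells with less gel or none. Try 100, 300 and 1,000 ng, with a fresh disc in every well at the split.

Run an IL-2 ELISA on your frozen supernatant, remembering that activated T cells both make and consume it. The cleaner test is a cell-free disc, assaying all three washes and medium collected at 2 hours and days 1, 3 and 6. Plenty in the washes or first samples means early escape, while little anywhere suggests damage or trapping. If release looks good, compare it with equally concentrated fresh IL-2 on CTLL-2 cells or T cell blasts. Equal activity points to dose.

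Next time, include a blank disc plus soluble IL-2 to check for gel toxicity. If you need cells meanwhile, keep using soluble top-ups.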